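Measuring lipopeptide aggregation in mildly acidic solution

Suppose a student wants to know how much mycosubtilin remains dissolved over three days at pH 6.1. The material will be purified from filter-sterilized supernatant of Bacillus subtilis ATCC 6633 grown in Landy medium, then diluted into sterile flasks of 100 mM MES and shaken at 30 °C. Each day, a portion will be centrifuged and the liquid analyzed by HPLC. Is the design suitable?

MES is a poor choice when this strain is making mycosubtilin. In Landy flasks begun at pH 6.5, a 100 mM dose cuts the yield to approximately one sixth of that with MOPS. The student's flasks, however, will hold purified product and no cells, so there is no biosynthesis to inhibit.

The ordinary rule of matching pKa to working pH therefore applies, and MES, with a pKa near 6.1, fits well. The student should adjust the buffer at 30 °C, take a starting sample, and run the experiment in MES as designed.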